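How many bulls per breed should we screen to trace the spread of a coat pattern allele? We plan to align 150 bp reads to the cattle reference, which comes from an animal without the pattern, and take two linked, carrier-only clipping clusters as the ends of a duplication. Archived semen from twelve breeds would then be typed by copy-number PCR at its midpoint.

Before choosing a number, notice that your target's position comes from matching fragments to a template that may not contain their source. Such fragments can settle on whatever they most resemble, and they do so consistently enough to look convincing.

If your carriers have extra sequence, one of the two "ends" could be just such a resemblance. The midpoint would then have normal copy number, and any number of bulls would suggest that the allele is absent.

A sharp, carrier-only cluster can form on a short repeat in intact DNA, so establish the structure first. Amplify across each site by long-range PCR in homozygous carriers and noncarriers, add an outward-facing primer pair to test for a tandem duplication junction, and sequence the products with long reads. Splice the recovered allele into the reference and remap. If it explains the signal, both clusters should vanish. Then design the assay on a verified junction, and size your survey for that assay.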